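A schedule established in a fast system makes a slower one appear to fail. Blood-brain barrier layers grown from mouse stem cells illustrate this. They tighten over about a week, whereas many human versions peak in two days. The reason is unknown, but testing on the human schedule makes sound mouse cultures look leaky.

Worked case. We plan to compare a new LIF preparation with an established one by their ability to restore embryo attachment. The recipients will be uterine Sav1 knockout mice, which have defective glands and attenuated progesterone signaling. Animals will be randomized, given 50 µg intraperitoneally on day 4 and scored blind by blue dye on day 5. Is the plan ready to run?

The injection date is borrowed from normal pregnancy, much as the barrier assay date is borrowed from human cells. The immature layer corresponds to a uterus that progesterone has not finished priming. Both preparations will therefore look ineffective, and a good product could be rejected.

This line reaches receptivity about one day late. Move both treatments to 09:00 on day 5 and score on day 6, adding vehicle-treated mutants because some implant unaided. The established preparation should then restore attachment. If decidual quality is also to be compared, test it after longer priming, since late rescue can leave it impaired. Induce diapause by ovariectomy on day 4, give 2 mg progesterone daily from day 5, and give each preparation with 25 ng estradiol on day 9.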